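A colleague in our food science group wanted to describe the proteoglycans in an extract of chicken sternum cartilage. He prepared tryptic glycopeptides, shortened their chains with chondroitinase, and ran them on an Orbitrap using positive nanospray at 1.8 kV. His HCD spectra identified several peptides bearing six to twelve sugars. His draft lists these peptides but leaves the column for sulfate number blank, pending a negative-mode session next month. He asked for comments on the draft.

Chondroitin sulfate glycopeptides lose sulfate extensively in the collision cell, but appear to lose little during gentle positive ionization. His existing survey scans should therefore fill the blank column. Fragments without sulfate are no reason to distrust a precursor that was weighed before the collisions.

For each identified peptide, he should obtain the neutral monoisotopic precursor mass and subtract the peptide, any other modifications and any adducts. He should then subtract 993.2809 for the unsaturated hexasaccharide and 379.1115 for each further disaccharide. The remainder divided by 79.9568 is the sulfate number, provided a whole-number composition fits the precursor within 10 ppm. Phosphate can masquerade as sulfate, so he should distinguish fragments at peptide plus 212.0086 Da, indicating phosphoxylose, from those at plus 211.9991 Da.

This behaviour is documented on only one setup. He can check his by overlaying chromatograms one sulfate apart. Distinct retention supports true glycoforms, while identical profiles may indicate source loss. If that loss is substantial, his counts are minimums and he should soften the source. Next month's session is probably needed only if he wants sulfate positions.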